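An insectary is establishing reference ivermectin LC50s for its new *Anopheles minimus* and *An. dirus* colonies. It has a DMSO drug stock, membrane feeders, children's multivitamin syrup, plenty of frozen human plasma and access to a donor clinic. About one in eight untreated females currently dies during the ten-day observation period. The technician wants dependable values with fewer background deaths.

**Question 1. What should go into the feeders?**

Use fresh whole blood from the clinic for both species. Plasma is tempting because mosquitoes accept it and controls survive normally. Yet at a given ivermectin concentration it kills fewer *An. dirus* and more *An. minimus*. This reversal is unexplained, so a correction cannot be reasoned from protein binding or borrowed from another species. Frozen whole blood is no alternative, because few females will take it.

Dilute the stock in AB-positive plasma in amber glass, then add one part to 99 parts blood. Saline dilutions in plastic can lose much of the drug.

If stored samples must be tested later, freeze their plasma at collection and add fresh, compatible red cells to a hematocrit of 0.45 before feeding. Meal concentration is then 0.55 times plasma concentration. Verify equivalence with fresh blood in each species at matched, partly lethal concentrations.

**Question 2. How can background deaths be reduced without distorting the answer?**

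Provide 5% multivitamin syrup with 5% sucrose for 48 hours from emergence, then change to 10% sucrose. Allow only water for 16–20 hours before feeding at 5–7 days old. Return engorged females to 10% sucrose for ten days of scoring, and renew the cotton daily throughout.

Stopping early matters because vitamins continued up to the fast can raise the *An. dirus* LC50 by more than half, although *An. minimus* seems unaffected. A short course avoids most of that rise and appears to lower background mortality.

**Question 3. How are the values estimated and checked?**

Pilot a range covering each species' response. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is concentration, b is baseline mortality and h is slope. Support for the diet is limited to one syrup and one colony per species, and the survival advantage is uncertain. Begin with a parallel sucrose-only group from the same cohort, and confirm that supplementation keeps b low with little change in LC50.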